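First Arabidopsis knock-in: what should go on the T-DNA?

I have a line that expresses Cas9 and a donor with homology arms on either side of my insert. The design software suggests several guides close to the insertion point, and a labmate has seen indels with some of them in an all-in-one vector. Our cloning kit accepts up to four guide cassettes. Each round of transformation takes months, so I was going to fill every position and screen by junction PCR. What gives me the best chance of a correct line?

Start with one cassette of your best guide. Better cutters do tend to give more knock-ins, but it does not follow that more cassettes will. Where one guide is already efficient, adding copies or other guides can shrink the precise yield to a fraction of what it was. You would probably never notice from junction PCR, which also detects imperfect insertions and can stay high throughout.

First, rank the candidates one at a time in your own Cas9 line, measuring indels in around twenty transformants each. Your labmate's results may not transfer, because a guide can excel in an all-in-one vector and disappoint in a separate Cas9 line.

Second, transform the donor with the winner alone. Leave the spare positions empty.

Third, keep two scores. One is junction-positive plants. The other is plants in which primers outside both arms amplify the correct full-length allele, which you should confirm by sequencing. Make decisions on the second, since the first predicts it poorly.

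Fourth, work out the numbers. For a precise rate p, about 3/p transformants give a 95% chance of at least one correct plant. You would need 100 at 3%, or 600 at 0.5%.

Fifth, if you get a few percent precise events, stay with that construct. If you get well under one percent, try the runner-up guide alone, and try three copies of the best or four different guides. Reusing one U6 promoter seems acceptable. Several cassettes are also a reasonable option if you really cannot test guides beforehand.

Finally, run the original beside any alternative. Ask whether indels went up, and compare precise counts using Fisher's exact test, remembering that a few events cannot settle a close contest.

These rates are only rough landmarks. The advice rests on few loci in one Cas9 background, and experience elsewhere is mixed, so use that side-by-side comparison to check it in your system.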